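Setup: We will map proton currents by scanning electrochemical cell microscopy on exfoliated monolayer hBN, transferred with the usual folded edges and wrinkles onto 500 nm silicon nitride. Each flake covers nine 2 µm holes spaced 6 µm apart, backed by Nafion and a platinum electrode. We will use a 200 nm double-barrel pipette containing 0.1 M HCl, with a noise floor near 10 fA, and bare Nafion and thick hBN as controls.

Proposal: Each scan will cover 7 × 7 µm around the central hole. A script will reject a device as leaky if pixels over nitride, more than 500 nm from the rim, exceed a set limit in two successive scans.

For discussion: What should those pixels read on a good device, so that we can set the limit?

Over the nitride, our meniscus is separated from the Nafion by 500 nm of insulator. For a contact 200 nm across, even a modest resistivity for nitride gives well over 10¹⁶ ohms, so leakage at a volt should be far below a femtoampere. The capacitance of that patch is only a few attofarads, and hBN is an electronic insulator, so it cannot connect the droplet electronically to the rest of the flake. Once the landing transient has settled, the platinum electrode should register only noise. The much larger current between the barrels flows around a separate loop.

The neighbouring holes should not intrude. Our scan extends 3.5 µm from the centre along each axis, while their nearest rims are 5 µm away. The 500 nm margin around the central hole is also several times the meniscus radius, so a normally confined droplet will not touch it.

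That rules out landing on a hole, but could protons reach one indirectly on an undamaged device? They can cross monolayer hBN, and a wrinkle leaves a cavity between the crystal and the nitride. If that cavity runs to a hole and takes up water from the Nafion, it could complete the circuit. Any of the nine holes could feed it, including those outside our scan. Even a teraohm path would pass 100 fA at 100 mV, ten times our noise.

We cannot say how many wrinkles will conduct, but those that do would probably appear in both scans, so the script risks rejecting intact devices. We should expect noise on flat areas, possibly crossed by narrow lines of real current.

We should therefore take an AFM map after applying the Nafion, including the neighbouring holes, and mask wrinkles and folds with a margin for the meniscus. A limit about 50 fA from baseline, exceeded at the same spot in both scans, should apply only to the remaining flat pixels.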